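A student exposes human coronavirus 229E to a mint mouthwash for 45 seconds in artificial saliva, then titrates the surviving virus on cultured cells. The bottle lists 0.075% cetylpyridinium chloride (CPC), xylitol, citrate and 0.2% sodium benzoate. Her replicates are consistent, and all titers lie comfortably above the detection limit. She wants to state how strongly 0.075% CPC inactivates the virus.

Begin with what generates the measurement. Surfactant damages viral envelopes, and the loss of infectivity is expressed as

R = log10(control titer / treated titer).

The label gives total CPC, whereas damage depends on the CPC available to reach the virus. Other ingredients can change that availability. We can therefore write

R(product) = R(CPC alone) + D,

where D is the net effect of everything else. Crediting the result to CPC assumes that D is zero. Showing that the vehicle kills nothing does not justify this, because an inhibitor makes D negative without killing anything. Replication only measures the sum more precisely. With one equation and two unknowns, she must measure CPC alone.

To find likely contributors to D, she screens the label for aromatic or hydrophobic anions. Benzoate can weaken cationic CPC, probably by promoting micelles, and the loss can amount to whole log units. Using mM = 10,000 × percent (w/v) / molecular weight, she has about 14 mM sodium benzoate (144 g/mol) against 2.2 mM CPC (340 g/mol).

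She then runs the mouthwash, CPC alone, CPC plus each suspect and ideally the vehicle, holding concentration, pH, saliva load and time equal. Size-exclusion spin columns end exposure, and controls pass through them too. Recovery and cytotoxicity checks establish each mixture's measurable range. For each addition,

D(suspect) = R(CPC plus suspect) − R(CPC alone).

A negative value beyond replicate variation indicates antagonism. If both treatments reach the detection limit, the difference is unknown, so she shortens exposure or dilutes both. Finally, her reconstructed mixture should reproduce R(product). Otherwise, other interactions or a different CPC concentration may be involved.

Support for the benzoate effect is narrow and in vitro, and its mechanism is less certain, so D cannot be borrowed from elsewhere. For now, her result belongs to the mouthwash and probably underestimates CPC.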